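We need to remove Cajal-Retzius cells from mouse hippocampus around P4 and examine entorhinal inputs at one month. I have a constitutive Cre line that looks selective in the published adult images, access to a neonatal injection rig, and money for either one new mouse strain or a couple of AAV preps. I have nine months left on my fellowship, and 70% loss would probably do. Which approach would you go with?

I'd buy the AAV and inject your Cre pups at P0 or P1. Importing and crossing a strain could consume half your fellowship, and local virus spares cells elsewhere that expressed Cre embryonically.

First check selectivity in neonates, because adult images say little about P4. Spend one prep on a Cre-dependent fluorescent reporter, inject at P0, and stain at P4 to P7 for p73 and reelin (reelin alone also marks interneurons). If coverage and specificity look good, buy Cre-dependent DTA or taCasp3 in the same capsid. AAV1 or AAV8 is a reasonable start, at around 10¹² to 10¹³ genomes/mL and 100 nL at each of two sites near the hippocampal fissure.

The catch is timing, since killing builds over one to two weeks and may fall short of 70% at P4. Count p73 cells at P4, P7 and P14 against injected Cre-negative littermates. Don't rely on counts at one month, when natural death will have narrowed the difference. Start breeding now and aim to inject the main cohort by month four.

If loss must be abrupt, or viral coverage is poor, use the Cre-dependent DTR strain with local toxin at P3. It acts within days and needs only one cross, but makes every cell with a history of Cre expression vulnerable. Adult reporter images may miss some, since label can fade even though recombination is permanent. To see whether your line does this, map a reporter cross at P3 in hippocampus and entorhinal cortex. If other cells are even faintly labeled, count their survivors and stain for death daily for about a week after toxin, since it can be late and brief. Ask now whether a neighboring lab could spare homozygous DTR and reporter males.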